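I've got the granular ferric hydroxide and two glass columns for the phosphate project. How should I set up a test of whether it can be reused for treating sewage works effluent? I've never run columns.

Run both columns as duplicates through three to five cycles of loading and caustic regeneration. Use real effluent, because its calcium and organic matter largely determine reusability.

- Rinse out the fines and pack as a slurry over glass wool, about 10 cm deep. For a 15 mm bore, use 0.25 to 0.5 mm grains. Keep the bed submerged, and dry a separate portion to find the dry mass.
- Pump filtered effluent at one bed volume per five minutes, about 3.5 mL/min or 5 L daily for that size. Loading may take weeks.
- Measure inlet and outlet phosphate daily by molybdenum blue, stopping at a fixed limit, such as 0.5 mg P/L.
- Rinse, then regenerate with about ten bed volumes of 0.5 M NaOH over several hours, wearing goggles and gloves. Keep all fractions and neutralize them before analysis.
- Rinse with water, then dilute acid near pH 4, until the outlet is below pH 8.

Compare bed volumes treated and phosphorus recovered in each cycle. A drop after the first is common, and what matters is whether performance levels off. If it keeps falling, suspect calcium deposits and try a pH 3 to 4 wash before the caustic.

Practise with water overnight to find leaks, and loop the outlet above the bed so it can't drain dry.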